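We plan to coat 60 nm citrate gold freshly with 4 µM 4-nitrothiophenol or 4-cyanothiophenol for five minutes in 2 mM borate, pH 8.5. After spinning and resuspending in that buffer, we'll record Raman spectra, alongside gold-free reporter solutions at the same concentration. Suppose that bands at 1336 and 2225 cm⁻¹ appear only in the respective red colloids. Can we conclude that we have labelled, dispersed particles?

Leftover free reporter is the natural worry, but your gold-free solutions would exclude it as the source.

You are also replacing a charged protective layer, which can leave clumps where you wanted separate particles. That requires a coating that sacrifices too much charge. On citrate gold, the polar electron donors methoxy, hydroxy and amino do so, since stability tracks Hammett σp rather than hydrophilicity.

Your substituents, however, are strongly withdrawing, at 0.78 and 0.66, and both give stable colloids at precisely this size, dose and pH. They are the pair you would reach by ranking on σp and then on spectrum. Yes, you could draw that conclusion.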